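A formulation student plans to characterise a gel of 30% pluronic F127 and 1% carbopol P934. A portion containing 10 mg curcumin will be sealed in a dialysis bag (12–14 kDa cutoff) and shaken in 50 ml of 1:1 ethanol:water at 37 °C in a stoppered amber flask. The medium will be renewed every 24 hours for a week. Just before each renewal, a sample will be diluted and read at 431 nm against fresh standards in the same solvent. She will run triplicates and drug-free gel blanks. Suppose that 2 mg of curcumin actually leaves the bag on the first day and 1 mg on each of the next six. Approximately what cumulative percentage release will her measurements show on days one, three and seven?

Let's follow the curcumin once it leaves the bag. Could it decompose before we read it? It degrades quickly in neutral to alkaline aqueous buffer, but here we have unbuffered 50% ethanol, which stabilises it considerably. Amber glass limits photolysis, and daily renewal caps exposure at 24 hours. Carbopol is acidic and stays in the bag, and any base used to neutralise it is largely tied up by the polymer. We'd need losses of tens of percent daily to change the picture, whereas a few percent is more plausible.

Could it precipitate or stick to the membrane or flask? Our highest concentration is 2 mg in 50 ml, or 40 μg/ml, comfortably soluble in this solvent, which also discourages adsorption. The stopper limits evaporation.

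Some pluronic may cross the membrane and could alter curcumin's spectrum, which drug-free blanks wouldn't correct. However, that much ethanol suppresses micelles, and we dilute before reading, so the standards should still match. Ethanol will also loosen the gel, but that affects the release rate, which we've been given.

Adding each day's amount, we get 2, 4 and 8 mg out of 10 mg. She should measure approximately 20% on day one, 40% on day three and 80% on day seven.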